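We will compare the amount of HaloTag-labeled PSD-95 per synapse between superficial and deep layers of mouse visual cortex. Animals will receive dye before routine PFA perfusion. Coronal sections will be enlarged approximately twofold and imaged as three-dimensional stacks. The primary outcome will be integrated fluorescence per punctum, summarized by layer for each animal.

Preparation will omit conventional protease and hot SDS treatments, because the chosen gel expands this tissue about twofold without them and without visible cracks. One hour of anchoring (0.033 mg/ml acryloyl-X in PBS) will precede 30 minutes of shaking on ice in gel solution. That solution will consist of PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, APS and TEMED at 2 mg/ml each, and 20 µg/ml 4-hydroxy-TEMPO. Gels will cure for one hour at 37°C and receive three one-hour washes in pure water.

Findings differ between laboratories, with unsoftened brain typically cracking or deforming in water under another recipe. We will therefore leave the formulation unaltered and first image a reserve section before and after expansion, inspecting for damage and comparing landmark distances in both layers. Because dye is diluted about eightfold, retention will be assessed from background-subtracted sums over matched tissue volumes.

Damage or distortion will pause processing while recipe, fixation and thickness are reviewed and changes are piloted. If the reserve is intact, uniformly doubled and sufficiently bright, all sections will proceed unsoftened.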